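On a quick reading, I would have taken red muscle fibres in wounded zebrafish larvae as proof that red precursors had survived an attempt to kill them. Yet fibres that redden within hours and then fade have probably just taken in fluorescent protein from the dying cells.

The root work has a similar trap. A red reporter meant to stay in the endoplasmic reticulum partly remains free and moves next door, so silent cells seem to express it. Both signals reach places that never produced them.

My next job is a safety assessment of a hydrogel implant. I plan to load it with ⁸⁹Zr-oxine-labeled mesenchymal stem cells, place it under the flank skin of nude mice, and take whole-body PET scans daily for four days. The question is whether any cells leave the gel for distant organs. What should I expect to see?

I too would be inferring spread from a label that can make the journey alone, and that tends to exaggerate the source's range. The implanted cells match the precursors or the expressing root cells, and zirconium matches the red protein. Unlike the protein in those examples, it can go a long way, since metal released at cell death circulates and binds to bone. I don't know how readily it leaves this gel, but I suspect that knees and spine will light up. I might then reject an implant that had retained every cell.

A gel holding killed cells would test this, though it would do nothing to clean up the other scans. Deferoxamine should, by promoting excretion of the free metal, and it doesn't appear to strip living cells. I will start 50 mg/kg intramuscularly 30 minutes before implantation and continue three times daily to the end, with an unchelated group alongside. Any distant signal that survives chelation will get donor-specific qPCR before I call it escape.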